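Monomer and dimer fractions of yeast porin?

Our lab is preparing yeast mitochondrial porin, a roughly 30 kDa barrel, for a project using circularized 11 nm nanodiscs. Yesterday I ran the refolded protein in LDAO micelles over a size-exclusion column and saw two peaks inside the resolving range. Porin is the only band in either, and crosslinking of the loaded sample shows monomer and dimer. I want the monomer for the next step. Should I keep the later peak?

Best answer: Yes, keep the later one.

There is a circumstance in which barrels like yours can run in the opposite order. Inside a snug circularized nanodisc, the scaffold limits the perimeter, so a second barrel takes space from lipid. The resulting two-copy disc can be compact enough to trail the one-copy disc, or to overlap with one-copy discs built from a shorter scaffold.

The sample you injected was in LDAO, however. It had no scaffold around it and no enclosed bilayer to lose. Detergent simply coats whatever hydrophobic surface is exposed, so the complex is free to grow when two barrels associate. The dimer should have the larger hydrodynamic radius and leave the column first, which is the ordinary interpretation.

Pool the center and trailing side of the second peak, and skip the valley to limit dimer carryover. Keep the LDAO above its critical micelle concentration while handling the pool. Don't be surprised if soluble standards suggest more than 30 kDa, because the bound detergent contributes to the apparent size.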